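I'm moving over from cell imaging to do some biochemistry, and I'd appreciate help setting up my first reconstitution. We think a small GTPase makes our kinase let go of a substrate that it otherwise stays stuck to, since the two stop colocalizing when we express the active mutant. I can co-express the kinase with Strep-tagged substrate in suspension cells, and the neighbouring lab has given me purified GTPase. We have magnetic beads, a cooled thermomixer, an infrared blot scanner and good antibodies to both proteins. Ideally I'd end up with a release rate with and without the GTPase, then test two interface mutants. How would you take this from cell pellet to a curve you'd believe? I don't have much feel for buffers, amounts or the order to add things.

I'd immobilize the complex through the substrate and follow kinase release.

- Lyse a 50 mL culture's pellet in cold 50 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl2, 1 mM DTT and 0.1% NP-40 with protease inhibitors. Clarify, bind to Strep-Tactin beads for an hour and wash three times.
- Load GTPase with twentyfold excess GMPPNP or GDP in 5 mM EDTA (20 minutes, 30 °C), then add 20 mM MgCl2.
- Start with 5 µM GTPase or matched buffer, shaking at 25 °C. Repeat with 100 µM ATP, added last, which release may require.
- Sample at 0, 1, 3, 10, 30 and 60 minutes, blotting beads and supernatants within the linear range.

If ATP alone releases kinase quickly, washing may have removed ADP whose departure the GTPase normally speeds. Check whether preloading beads (10 µM ADP, 10 mM MgCl2, about 15 minutes) slows release and reveals stimulation, running both loaded and unloaded beads at 16 °C.

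Fit exponentials to bound kinase/substrate ratios from three preparations. Trust GMPPNP-specific release that reappears in the supernatant, then test mutants at subsaturating GTPase.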